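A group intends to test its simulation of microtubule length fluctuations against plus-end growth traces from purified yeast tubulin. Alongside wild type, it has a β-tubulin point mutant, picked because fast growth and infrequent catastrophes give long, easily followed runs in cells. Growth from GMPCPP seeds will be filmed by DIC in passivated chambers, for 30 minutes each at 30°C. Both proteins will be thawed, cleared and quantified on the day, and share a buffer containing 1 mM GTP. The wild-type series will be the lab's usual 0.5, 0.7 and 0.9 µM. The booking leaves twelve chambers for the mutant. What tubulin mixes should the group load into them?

Buffer, seeds, temperature and same-day preparation are shared, so handling is unlikely to separate the two proteins. Matching the loaded concentrations would seem to complete the comparison. A plus end, however, responds to the tubulin still free in solution, which equals the amount loaded only while little polymer forms elsewhere.

The usual series presumably meets that condition for wild type. The mutant was chosen for fast growth and rare catastrophes, properties that may reflect stronger lattice contacts and could also stabilise spontaneous nuclei. At 0.5 to 0.9 µM it might therefore assemble without seeds, in the tube or throughout the chamber. Stray microtubules would obscure the DIC traces and could drain the free pool over 30 minutes, producing a drift in growth rate that would contaminate the measured length fluctuations.

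Clearing removes existing aggregates but cannot prevent nucleation after warming. Passivation limits losses to the glass but does nothing about assembly in solution. Still, behaviour in cells depends on regulatory proteins, so excess nucleation is only a risk, and moving every chamber to very low concentrations could yield no measurable growth. Blending mutant with wild type would introduce a mixed lattice and change what the simulation must describe.

The sensible series uses pure mutant, extends downwards and retains one point of overlap. Exact matching is not essential, because the simulation can be run at whichever concentrations are measured.

The group should load the first three chambers with 0.15, 0.3 and 0.5 µM mutant in the common GTP buffer, keeping each mix cold until use, and watch for unseeded polymer or slowing growth throughout each film. If 0.5 µM stays clean, the remaining nine should be triplicates at 0.5, 0.7 and 0.9 µM, run in ascending order and stepping back if polymer appears. Otherwise, they should be triplicates at three concentrations at or below the highest clean level, moving below 0.15 µM if necessary.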